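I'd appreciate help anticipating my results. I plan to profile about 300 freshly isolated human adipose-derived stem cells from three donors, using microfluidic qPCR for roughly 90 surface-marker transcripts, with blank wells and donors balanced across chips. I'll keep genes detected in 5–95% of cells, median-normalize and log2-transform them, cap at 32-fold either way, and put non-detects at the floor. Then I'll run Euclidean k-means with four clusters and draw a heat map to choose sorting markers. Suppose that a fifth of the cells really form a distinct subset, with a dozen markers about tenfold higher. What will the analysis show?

The subset would contain about 60 cells, each raised by about 3.3 log2 units in a dozen genes. Together these shifts put its centre roughly 11 to 12 units from the other cells in Euclidean space.

The main competing signal is dropout. Placing non-detects at −5 gives an intermittently detected gene a standard deviation of roughly 2.5 to 3 units. That makes single markers noisy, but the combined separation is still about four standard deviations along the direction that distinguishes the subset, which is enough to find with 300 cells and 90 genes. Tenfold higher expression should also reduce dropout within the subset, and the shift largely fits inside the 32-fold cap. Differences in overall RNA recovery may add a gradient, but four clusters leave room for both that and the subset.

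The detection filter could remove a useful marker if it is detected in more than 95% of all cells. It would have to remove most of the dozen to lose the subset. That is unlikely for typically patchy single-cell surface-marker transcripts, although the excluded genes are worth a look.

Finally, k-means will return four groups whatever the biology. This would matter greatly for a weak or absent subset, but a coordinated difference of this size should persist across neighbouring choices of cluster number. The likely cost of choosing four is arbitrary subdivision of the remaining cells.

The analysis should therefore show a recognisable cluster of about a fifth of the cells, with a block of jointly elevated markers, some dropout holes and a few misassigned cells. The other three clusters will probably divide the majority by detection rate and noise, and should not be read as three more cell types. The elevated block is a sound shortlist of sorting markers to confirm by antibody staining.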